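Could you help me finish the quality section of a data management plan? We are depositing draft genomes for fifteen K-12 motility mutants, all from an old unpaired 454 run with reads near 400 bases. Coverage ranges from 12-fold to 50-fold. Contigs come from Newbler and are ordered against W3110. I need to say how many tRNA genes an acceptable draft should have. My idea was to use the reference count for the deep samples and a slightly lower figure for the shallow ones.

Use one target for all fifteen, and set it near 46, which is roughly half the reference count. Read length is the limit here, so your deep samples will do little better than your shallow ones. Tandem tRNA arrays that interrupt contigs usually go missing in their entirety, and so do most tRNAs within rRNA operons. Even allowing one surviving copy per repeated gene would overestimate recovery.

I would proceed in this order.

1. Write in 39–53 as a provisional range, noting that it is not validated.
2. Run your predictor on W3110, mark the tRNAs in rRNA operons and repetitive arrays of about a read length or more, and check them against your contig ends.
3. Take several drafts you trust, process them identically and shift the range to their median. Say that the count refers to the ordered sequence.
4. Align any draft outside the range to W3110. Follow up single tRNAs missing from unique regions, and accept gaps at common repeat breaks.

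To decide whether the 12-fold samples need more data, compare their contig numbers with those of the deeper samples.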